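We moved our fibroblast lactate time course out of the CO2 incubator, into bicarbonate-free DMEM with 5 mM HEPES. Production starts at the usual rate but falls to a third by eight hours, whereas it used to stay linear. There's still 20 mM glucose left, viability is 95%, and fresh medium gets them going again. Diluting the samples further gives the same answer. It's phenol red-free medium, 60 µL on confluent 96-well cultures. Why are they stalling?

They are most likely acidifying the medium, which lowers intracellular pH and inhibits phosphofructokinase. Each lactate leaves with a proton, and 5 mM HEPES absorbs only about 1.5 mM acid between pH 7.4 and 6.8. Confluent cells in 60 µL can produce that within hours. Your old bicarbonate/CO2 system buffered far more, and fresh medium restarts them by resetting the pH. Sensitivity to pH varies between cell types, so check it in yours.

1. Pool medium from a few eight-hour wells and measure its pH immediately with a microelectrode or narrow-range paper. A reading around 6.8 or lower would fit.
2. Compare 5 and 25 mM HEPES side by side, both adjusted to pH 7.4 at 37°C and with similar osmolality. A longer linear phase with 25 mM would confirm it.
3. For the real run, use 25 mM HEPES and 150 to 200 µL per well. Lactate will be more dilute, so check that early samples remain measurable, and compare rates as nmol per well.

If the pH holds and they still slow down, check for cooling and evaporation outside the incubator. Measure the temperature in a dummy well, keep the plate covered and humidified, and fill the outer wells with water.

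For much longer courses, even 25 mM HEPES may run short, so replace the medium at each time point and sum the lactate released, or return to bicarbonate and CO2.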